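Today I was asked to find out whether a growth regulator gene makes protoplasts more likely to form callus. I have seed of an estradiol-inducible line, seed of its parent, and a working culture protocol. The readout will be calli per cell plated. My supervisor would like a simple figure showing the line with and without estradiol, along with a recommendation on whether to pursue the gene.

What would two equal bars tell me? The gene might do nothing, or the construct might leak enough to do the job in both wells. A shorter induced bar could simply mean too much of a good thing. I cannot separate those readings within one line.

So the parent belongs beside the transgenic in every condition, and the gap between them is my main result. I'll use untreated, solvent only, and 0.1, 1 and 5 µM estradiol, matching density and solvent between genotypes. I need three independent isolations as blocks and corrected tests for each gap. An interaction test alone won't do, since it ignores an advantage shared across doses.

Then there is when to dose. The cells may benefit most as they are about to divide, so I'll locate that point under the microscope and try it alongside dosing at plating.

Finally, I'll collect RNA from parent, uninduced and induced cultures. If the uninduced line has extra transcript and extra calli, I'll treat it as my lowest dose and seek confirmation in another line.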